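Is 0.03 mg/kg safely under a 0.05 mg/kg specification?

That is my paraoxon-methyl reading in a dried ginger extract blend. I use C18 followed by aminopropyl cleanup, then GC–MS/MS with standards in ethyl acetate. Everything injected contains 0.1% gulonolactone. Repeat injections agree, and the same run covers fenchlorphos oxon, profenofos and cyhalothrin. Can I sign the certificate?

Not yet, because the true value could be near 0.06 mg/kg. Oxons have a reputation for reading high, yet paraoxon-methyl and fenchlorphos oxon can give roughly half the expected signal in herbal extracts. Having gulonolactone in every vial is no guarantee, since its combination with matrix may be the cause. Repeat injections would share that bias.

Hold the lot. Prepare solvent standards (A), extracts spiked after cleanup (B) and samples spiked before extraction (C) at equivalent levels bracketing 0.05 mg/kg. Run triplicates with and without gulonolactone, subtracting unspiked responses. Low B/A points to calibration or protectant, whereas low C/B points to preparation. You need C/A of 70–120% and RSD no greater than 20%.

For a failing oxon, try protectant-free injection, matrix-matched calibration or standard addition, then verify with a separate spike at the limit. Decide for each compound, because profenofos and cyhalothrin may do better with the protectant.

The factor of two has thin support and may not fit your blend. It justifies a hold, but the certificate needs a remeasured value.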